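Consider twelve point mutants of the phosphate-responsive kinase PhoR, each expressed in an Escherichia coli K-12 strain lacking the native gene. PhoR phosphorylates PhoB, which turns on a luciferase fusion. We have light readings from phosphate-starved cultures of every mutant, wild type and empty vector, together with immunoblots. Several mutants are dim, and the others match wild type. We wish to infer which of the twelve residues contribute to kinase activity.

Start with how activity becomes light. In a simplified model, the regulator gains phosphate with rate constant k and loses it with rate constant p. Its phosphorylated fraction f obeys

df/dt = k(1 − f) − pf.

A mutant retaining a fraction a of wild-type activity therefore settles at

f = ak/(ak + p).

Whenever ak greatly exceeds p, f barely depends on a. Promoter saturation flattens the response further. Thus normal light is compatible with a severe defect. Replication cannot restore information lost on a plateau, and an immunoblot measures only abundance. We need an observable proportional to a, which leads to these steps.

1. Remove the downstream pathway by purifying the variants, beginning with the bright ones. Include wild type and, for background, a protein with alanine at the phosphoaccepting histidine.

2. Prevent onward transfer. PhoR needs no alteration, but a kinase with its own receiver domain needs the accepting aspartate changed to alanine in every construct.

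3. Incubate equal protein amounts with [γ-32P]ATP and run SDS-PAGE. Obtain label L by autoradiography and protein P by Coomassie staining, in at least three repeats.

4. Labeling also plateaus, so use a wild-type time course to select the linear interval. There, y = (L − background)/P rises in proportion to activity, giving

a = (mutant slope of y)/(wild-type slope of y).

5. Set a cutoff beyond the variation among wild-type preparations, with 0.5 as an arbitrary starting value. Withhold judgment when a confidence interval includes it.

6. Check weak proteins for aggregation by size exclusion. An apparently dead protein from a bright strain suggests purification damage or inadequate sensitivity.

The calls now follow. Low a with normal light means important but masked. Low a with dim light and receptor present means important. Normal a with normal light means unimportant under these conditions. Normal a with dim light requires tests of phosphotransfer, phosphatase activity and localization.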